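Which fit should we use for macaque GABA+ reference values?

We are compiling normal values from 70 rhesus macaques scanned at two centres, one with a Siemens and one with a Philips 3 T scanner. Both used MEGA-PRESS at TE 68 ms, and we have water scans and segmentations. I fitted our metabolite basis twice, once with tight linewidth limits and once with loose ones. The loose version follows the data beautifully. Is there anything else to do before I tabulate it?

Look at what the GABA component itself covers. For each vendor separately, overlay the mean spectrum, the individual components, the baseline and the residual. If GABA stretches across 3.2 ppm, don't tabulate that fit.

Your basis has nothing for the macromolecules that make up around half of the 3.0 ppm peak, nor for the neighbouring bump at 3.2 ppm, which tends to be largest on Siemens. Loose limits let GABA soak up both. You get a beautiful match, but probably values that are too high and worse at distinguishing animals. The tight fit may leave ugly peaks precisely because it keeps that bump out. Also distrust a baseline that humps up under 3.0 ppm, since it probably steals real signal. If you cannot refit, use whichever version avoids both faults.

Then do the following.

1. Refit with a macromolecule Gaussian centred on 3.0 ppm, with a 14 Hz full width at half maximum, scaled to two protons. Use a stiff baseline and report Gaussian plus GABA. Redraw the overlay, because the newcomer can take up the bump too. Expect only a modest gain over an already well-constrained fit.
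2. Export water-referenced values from every version. Leave tissue correction off, since tissue dependence is what you are about to test.
3. Within each version, multiply each centre's values by the overall median divided by that centre's median.
4. Calculate Spearman's correlation with grey matter fraction, dropping bivariate outliers. Grey matter holds more GABA than white, so good estimates should climb with it.
5. Bootstrap the animals, recomputing the differences between correlations each time, and distrust any version that clearly lags.

With 70 animals, expect each correlation to be uncertain by roughly ±0.25. If the comparison is inconclusive or tissue fractions barely vary, go by the plots. This advice rests mostly on default fits in healthy young humans, and the correlation is only indirect evidence of accuracy, so see whether your own overlays show the pattern.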